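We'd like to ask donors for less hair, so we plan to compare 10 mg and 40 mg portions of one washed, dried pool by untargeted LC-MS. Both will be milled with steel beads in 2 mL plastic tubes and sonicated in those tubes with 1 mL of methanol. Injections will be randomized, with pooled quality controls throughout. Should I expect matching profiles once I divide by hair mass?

Best answer: Instrument drift is the usual concern in such a comparison, but your randomized order and quality controls already address it.

The trouble is that you are shrinking the sample while extracting it in an equally large, freshly abraded container. Solvent draws material from worn walls, and that contribution has no reason to shrink in step with the sample. The less you put in, the greater the container's share of the result.

So I wouldn't expect a match. Steel beads scratch plastic tubes, even good ones, and methanol extracts contaminants from them. If the tubes wore equally, those peaks would look roughly four times larger per milligram in the 10 mg samples, though wear may itself vary with the load. The contaminants can also suppress real compounds, and signals already near the detection limit are the easiest to lose. Blank filtering won't return them. You might conclude that 10 mg is too little when the tube was partly to blame.

Run the comparison with a dry transfer, however reluctant you are to lose powder from the small portions. After milling, tip the powder without beads into a clean, tared tube, and don't scrape or rinse the scratched one. Weigh it on a balance that can handle a few milligrams accurately, and only then add the methanol. Include blanks that are milled and mock-transferred. The small portions may lose a larger fraction, so divide by the mass actually transferred before judging whether the profiles agree.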